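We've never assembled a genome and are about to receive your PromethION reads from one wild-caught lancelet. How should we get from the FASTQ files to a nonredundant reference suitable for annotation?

I would assemble with hifiasm in Nanopore mode, remove leftover duplicate haplotypes, then check and mask the result. Lancelets are extremely heterozygous, so the main risk is keeping both parental copies and annotating genes twice. Expect roughly 400 to 550 Mb, depending on species.

- Confirm that the reads are R10.4.1 with super-accuracy basecalling, and keep the raw POD5 files if available. Older R9 reads are better assembled with PECAT or NextDenovo, then polished with Medaka.
- Inspect the reads with NanoPlot and use chopper to keep those above Q10 and 5 to 10 kb. Aim to retain at least 60x, or about 30 Gb.
- Estimate genome size with meryl and GenomeScope2 using 21-mers. A large peak at half depth is normal.
- Run a current release with hifiasm --ont -t 32 -o lancelet reads.fastq.gz, allowing about 128 to 256 GB of memory and a day. Convert lancelet.bp.p_ctg.gfa to FASTA with gfatools gfa2fa.
- Run BUSCO with the metazoan set, aiming for about 95% complete, under 3% duplicated and a contig N50 above 1 Mb.
- If duplication is high or the assembly is oversized, first check that hifiasm's logged homozygous coverage matches your full depth, and rerun with --hom-cov if not. Then use purge_dups, or HaploMerger2 if divergent copies persist. Repeat BUSCO afterwards, since a drop of more than a point or so suggests overpurging.
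- Remove contaminants with FCS-GX or BlobToolKit and set aside the mitochondrial contig. Map the reads back with minimap2 and check for one main depth peak.
- Build a repeat library with RepeatModeler2 and soft-mask with RepeatMasker -xsmall. The genome is then ready for BRAKER3 with RNA-seq and protein evidence.

You don't need Hi-C for annotation, only for reliable chromosome-scale scaffolds. Do keep any remaining tissue at -80°C, because RNA-seq from the same animal maps much better in such a variable species. Public RNA-seq from your species is a workable substitute.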